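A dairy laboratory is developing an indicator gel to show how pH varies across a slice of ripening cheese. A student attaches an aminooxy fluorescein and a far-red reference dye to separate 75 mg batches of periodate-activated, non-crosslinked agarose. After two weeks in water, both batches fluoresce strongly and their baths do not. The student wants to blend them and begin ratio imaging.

**Question 1. Do the dark baths establish that both dyes are attached?**

They do not. A bath contains only dye that has left the gel, and even water-soluble dyes can leave agarose very slowly. After two weeks, a large share of the signal may still be unbound. Free dye could migrate into the cheese and change the color ratio without any change in pH.

**Question 2. How should each batch be cleaned?**

The student should dissolve it in DMSO, precipitate it with acetone and soak it in acetone overnight. DMSO disrupts the gel's hydrogen bonds, probably releasing retained dye.

For 75 mg, shield the material from light and drain it on a solvent-resistant filter. Rinse with 50 mL water, 75 mL acetone and 2.5 mL DMSO. Allow about 90 minutes for complete dissolution in 10 mL DMSO. Add acetone until nothing more precipitates, filter, and rinse with 50 mL acetone. Soak overnight in 100 mL acetone. Next morning, filter and rinse with 25 mL water, then 50 mL acetone. Air-dry for two days and refrigerate sealed at 4 °C.

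**Question 3. What would show that the material is ready?**

A bleached spot should stay dark, because anchored dye cannot move in to refill it. This test is called fluorescence recovery after photobleaching. Dissolve each product in boiling water, cast at 1.5% and cover with water. Focus a confocal about 100 µm above the glass, measure the baseline Ipre, bleach a 10 µm spot and immediately measure I₀. Track I(t) for about 500 seconds, with one run lasting 1–2 hours.

The plateau of R(t) = [I(t) − I₀]/[Ipre − I₀] estimates the mobile fraction and should be indistinguishable from zero. Because evidence for the cleanup is sparse, check several spots for each dye, using reserved water-washed gel as a positive control. Recovery, or a spot that resists bleaching, calls for another dissolution, precipitation and soak.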